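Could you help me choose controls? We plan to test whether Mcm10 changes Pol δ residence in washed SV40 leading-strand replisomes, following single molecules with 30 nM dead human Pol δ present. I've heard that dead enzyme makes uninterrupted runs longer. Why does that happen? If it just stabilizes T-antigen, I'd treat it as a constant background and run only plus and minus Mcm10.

The cause isn't known. Extra polymerase may bind and steady the helicase, but that has not been demonstrated, and fitting errors or unresolved pauses could contribute. What is known is that runs measure longer with either active or dead enzyme, and that dead Pol δ somewhat extends unwinding by T-antigen alone. It does not eject the resident polymerase, which stays for minutes including pauses, against seconds without helicase.

That gives you no basis for assuming a constant background. With only two conditions, an Mcm10 effect on residence would be confounded with a change in the response to competitor.

Both with and without Mcm10, record washed replisomes receiving buffer, 30 nM active Pol δ or 30 nM dead Pol δ. Follow them until synthesis ends, and measure pause-free stretches separately from overall length and duration. Add matching helicase-only recordings.

Run the full design. Assess Mcm10's effect on unaided residence from the competitor-free pair, and infer displacement only where dead enzyme ends synthesis earlier than the corresponding baseline.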